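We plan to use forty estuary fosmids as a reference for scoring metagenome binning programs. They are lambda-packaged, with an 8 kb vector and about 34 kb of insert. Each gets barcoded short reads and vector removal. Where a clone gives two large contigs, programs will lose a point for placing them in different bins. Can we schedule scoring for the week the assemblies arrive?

Leave more time, because your answer key assumes that whatever travels together is a single thing. Measurements that cannot see inside a group report too few individuals, each too large. Purified gene delivery particles, for instance, can clump in buffer, and light scattering then sizes the clump as one particle. Your equivalent is a clone holding fragments of two genomes. You would overstate linkage and penalise programs for separating them correctly.

A two-contig fosmid can be one circle with two inserts and two full vector copies. Assembly merges the copies, and vector removal erases the clue. Even your normal insert size allows it, since 50 kb still packages. Book restreaking and long-read sequencing for every such clone, keep the vector in the assembly, and require reads crossing each backbone into unique DNA at both ends. Allow time for a confirming digest. Score a contig pair only once it is shown to belong to one insert.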